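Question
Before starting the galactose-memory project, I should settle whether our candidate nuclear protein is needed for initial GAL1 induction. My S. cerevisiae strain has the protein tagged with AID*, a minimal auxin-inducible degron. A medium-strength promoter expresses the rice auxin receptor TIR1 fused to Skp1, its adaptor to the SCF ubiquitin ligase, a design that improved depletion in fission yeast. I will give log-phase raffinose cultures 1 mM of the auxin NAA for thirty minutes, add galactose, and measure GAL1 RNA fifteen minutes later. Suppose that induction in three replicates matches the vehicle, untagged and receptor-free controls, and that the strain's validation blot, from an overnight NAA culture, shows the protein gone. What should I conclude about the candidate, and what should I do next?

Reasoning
Normal induction argues against a requirement only if the candidate was absent between thirty and forty-five minutes after NAA addition. The blot establishes absence after a night of treatment. Slow degradation, helped by dilution through growth, could give that same blank lane while leaving most of the protein present during the assay.

Auxin degrons often work within half an hour in budding yeast, so rapid loss is a reasonable hope. However, the rate depends on the target and on the supply of functional receptor, and the benefit of this fusion was established in another species. In S. cerevisiae, TIR1 already works with native Skp1, so tethering may add little. The fusion might instead assemble poorly with the cullin or promote its own ubiquitination, leaving little active ligase from a medium-strength promoter. These mechanisms are conjecture, but either would allow overnight clearance with poor acute depletion.

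The controls cannot distinguish these accounts, because an undepleted strain should match all of them. They do argue against NAA or the tag itself disturbing induction. Auxin-independent degradation cannot explain away the result either, since a required protein lost beforehand would lower induction relative to the untagged and receptor-free strains. Saturation of the readout is a lesser worry, as fifteen minutes from raffinose is still early in the response.

The candidate may well be dispensable, but incomplete depletion is plausible enough that no conclusion is justified yet. The firm finding is only that thirty minutes of NAA pretreatment leaves induction unchanged.

The next experiment should repeat the induction in the same raffinose conditions, taking protein from the same cultures before NAA, at galactose addition and at RNA harvest. A dilution series of untreated extract on the blot will show how little remaining protein can be detected. If the candidate is nearly gone at galactose addition and induction is normal, it is probably unnecessary for initial induction, and the memory project can proceed. If it persists, the question stays open until induction is tested after verified depletion.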